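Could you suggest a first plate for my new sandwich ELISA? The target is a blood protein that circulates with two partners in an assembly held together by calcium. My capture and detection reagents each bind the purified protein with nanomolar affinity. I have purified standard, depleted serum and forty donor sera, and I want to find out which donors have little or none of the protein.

Most people would start with serum in ordinary diluent, but that could make normal donors look deficient. Two nanobodies that bind purified C1r/C1s tightly miss serum C1r as a sandwich until EDTA is added, presumably because the assembled C1 complex conceals it.

Find out whether your pair needs the same help. Run duplicates of pooled serum, depleted serum and a non-saturating standard, each with and without 5 mM EDTA. Screen the donors with EDTA if serum rises, depleted serum stays near blank and the standard remains detectable. Otherwise, leave it out and troubleshoot any weak signal elsewhere.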